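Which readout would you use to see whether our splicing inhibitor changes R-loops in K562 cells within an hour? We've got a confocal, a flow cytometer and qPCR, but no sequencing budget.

I'd use DRIP-qPCR. It suits a one-hour treatment and lets you verify the signal with RNase H, although it only reports on the loci you choose.

Treat about 5 million cells per condition with vehicle or inhibitor for 30 and 60 minutes, in three independent experiments. Extract DNA gently, digest with restriction enzymes, save 10% as input, and immunoprecipitate about 4 µg with 5 to 10 µg of S9.6, with and without RNase H pretreatment. Compare percent input at RPL13A as a positive locus, SNRPN as a negative, and six to ten candidates, including an intronless gene. Public K562 R-loop maps will help you place primers for free.

Take RNA from the same cultures to confirm intron retention and check nascent transcription. Splicing inhibitors can reduce transcription, so R-loops may well fall. An hour of 100 µM DRB makes a useful comparison for that effect.

Confocal imaging is better if you want to distinguish nucleolar from nucleoplasmic changes, but S9.6 also binds double-stranded RNA, so it needs RNase T1 and RNase III pretreatment plus an RNase H control. Purified, catalytically inactive GFP-RNase H1 is a more specific stain if you can get it. I'd reserve flow for a cell cycle question, because cytoplasmic RNA can dominate whole-cell S9.6 signal.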